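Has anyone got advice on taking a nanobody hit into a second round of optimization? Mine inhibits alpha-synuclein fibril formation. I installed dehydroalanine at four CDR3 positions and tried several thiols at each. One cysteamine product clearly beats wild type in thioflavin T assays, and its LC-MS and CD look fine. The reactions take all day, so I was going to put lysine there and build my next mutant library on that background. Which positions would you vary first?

I would hold off on the library, because its background may contain none of your improvement. Treat the gain as belonging to the chemically prepared nanobody until you show that lysine reproduces it. Even wild-type potency is not guaranteed.

Going through dehydroalanine scrambles the residue's handedness, so your hit is a D/L mixture, whereas every library member would be all L. The D form might do the work, or the reactions might leave the loop in a different shape. Clean LC-MS and CD rule out neither. Both explanations remain hypotheses, and the warning rests on narrow evidence, so check your own case.

Make just the lysine mutant. Run it over the same concentrations, on the same plate, as wild type, your hit and a lysine sample that has been through both reactions. The last one shows whether handling alone is responsible. This plate matters more than anything else here.

Fit the unseeded traces for elongation times primary nucleation (k₊kₙ) and elongation times secondary nucleation (k₊k₂). Add wells with around 30% preformed fibrils to read elongation alone. Build on lysine only if it reproduces the hit's concentration dependence and kinetic mechanism.

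Also compare cysteamine adducts at the flanking positions, since similar gains would suggest a general charge effect. Expose wild type to the reagents and look for an unchanged mass to make sure native disulfides are spared.

For now, make round two a panel of cysteamine relatives, starting with the dimethylated one, and track thermal stability. Reduce and desalt your cysteine construct, bring it to 75–100 μM, and give it 500 equivalents of 2,5-dibromohexanediamide for five hours at 37°C and pH 8. Polar thiols at 500–1,000 equivalents need roughly another hour at exposed sites, with LC-MS setting the endpoint. Retest activity whenever you make a larger prep, as the spectrum cannot report the epimer ratio.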